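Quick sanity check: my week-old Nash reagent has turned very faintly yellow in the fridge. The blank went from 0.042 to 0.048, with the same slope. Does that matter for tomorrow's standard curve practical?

No, it's fine for tomorrow. A faint yellow tint is normal as Nash reagent ages, and a rise of 0.006 with an unchanged slope disappears in the blank subtraction.

Keep it cold, capped and dark, and have everyone make their blanks from the same bottle and heat them alongside their standards.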